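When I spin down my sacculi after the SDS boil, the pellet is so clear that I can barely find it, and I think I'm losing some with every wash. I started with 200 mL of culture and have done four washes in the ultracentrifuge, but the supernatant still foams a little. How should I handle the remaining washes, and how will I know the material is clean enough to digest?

A clear, glassy pellet is normal for sacculi, so you may be losing less than you think. Mark the outer side of each tube before spinning, remove the supernatant promptly by pipette from the opposite side, and leave a few hundred microliters behind. Resuspend in a small volume first, rinsing the marked wall even if you see nothing, and then top up.

Foam means SDS remains, so expect another two to four washes. Use room-temperature or warm water and spin at about 150,000 × g for 30 to 45 minutes at 20 to 25 °C, because SDS precipitates in the cold. If the pellet slides, spin longer or use smaller tubes, within their fill limits. Save the supernatants so that you can respin them if it disappears.

Once a shaken sample of supernatant foams no more than water, wash once more. For a firmer check, use the Hayashi test: mix a little supernatant with methylene blue in phosphate buffer and shake with chloroform. Blue in the lower layer means SDS is still present, so run water and dilute SDS alongside for comparison.

When it matches the water blank, the material is ready for enzymes. If you still have the protease step to do and finish it with an SDS boil, wash to the same endpoint again before adding muramidase.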